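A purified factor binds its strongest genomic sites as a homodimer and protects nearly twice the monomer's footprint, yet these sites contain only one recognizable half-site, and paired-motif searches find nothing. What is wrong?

Probably only the search's assumption is wrong. A homodimer need not read two matching half-sites, particularly when they are tightly spaced. One subunit can anchor on the recognizable half while its partner, stabilized by dimer contacts, binds a degenerate or different sequence, or simply the backbone.

Align the strongest sites on the half-site, all in the same orientation, and examine each flank for base or DNA shape preferences without imposing symmetry. A footprint extending consistently to one side locates the partner. Build one matrix spanning both halves, treating it as provisional until it predicts held-out sites better than the monomer motif.

Then use EMSA titrations to compare the native site with versions whose extra protected flank is replaced or moved five bases outward. Weaker dimer binding indicates a cryptic second site, whereas no change suggests nonspecific contacts. Genomic sites are often too few to reveal a long motif, so if the alignment is uninformative, fix the half-site, randomize the flank and sequence the dimer band.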